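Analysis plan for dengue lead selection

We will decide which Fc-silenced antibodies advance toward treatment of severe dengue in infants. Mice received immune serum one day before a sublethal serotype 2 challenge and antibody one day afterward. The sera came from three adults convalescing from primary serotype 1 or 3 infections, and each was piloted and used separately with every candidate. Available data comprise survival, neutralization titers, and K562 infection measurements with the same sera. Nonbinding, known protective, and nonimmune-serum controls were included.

A quick pooled ranking could conceal a failed control group, so we will first examine each donor separately. Nonimmune-serum and protective-control mice should survive, while enhanced mice given nonbinding antibody should reach humane endpoints.

Useful candidates can be wrongly discarded when enhancement comes from mouse serum or a fusion-loop monoclonal, because neither reproduces the human antibody repertoire. Our sera are already human and heterotypic, so ordinary survival analysis can support elimination without further screening.

For each donor, we will plot Kaplan–Meier curves and compare each candidate with the nonbinding control by log-rank test, applying Holm's correction. Candidates that protect consistently will advance, and those that clearly fail across donors will be dropped. Mixed or imprecise results will be reported as unresolved.

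As supporting evidence, we will divide percent infection with serum plus candidate by percent infection with serum alone. This ratio appears more informative across epitopes than neutralization, but it has little validation and will not overrule survival. Our conclusions will concern this model, which has not been validated against patient outcomes.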